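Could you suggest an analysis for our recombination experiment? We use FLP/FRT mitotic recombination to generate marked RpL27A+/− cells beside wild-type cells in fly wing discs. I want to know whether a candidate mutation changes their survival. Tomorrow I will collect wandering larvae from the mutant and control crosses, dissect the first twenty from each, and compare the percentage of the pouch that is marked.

Sex the larvae before dissecting, and compare mutants with same-sex controls from the same induction batch. Minute cells cover substantially less of the pouch in males, including in recombination clones, so extra females among your mutants could imitate improved survival. The gap persists with autosomal FLP and is not seen in neutral clones, although the evidence comes from one laboratory. Calculate loser area divided by pouch area within each sex. To assess survival itself, separately score the fraction of apoptotic losers within 8 µm of winners, which shows no detectable sex difference.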